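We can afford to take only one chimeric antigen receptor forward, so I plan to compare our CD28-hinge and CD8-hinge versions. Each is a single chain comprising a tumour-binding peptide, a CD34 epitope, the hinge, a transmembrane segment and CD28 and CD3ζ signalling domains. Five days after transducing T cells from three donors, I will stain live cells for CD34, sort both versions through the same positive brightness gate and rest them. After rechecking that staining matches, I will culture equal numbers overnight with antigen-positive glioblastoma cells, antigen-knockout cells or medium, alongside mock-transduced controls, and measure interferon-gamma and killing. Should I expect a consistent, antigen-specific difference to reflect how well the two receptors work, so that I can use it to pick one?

Hinges can change how much receptor reaches the cell surface, so could one version win simply by being more abundant? That would worry me if CD34 were a separately expressed marker. Here the epitope is part of the receptor chain, and staining live cells reports the molecules actually displayed. A shared gate can still leave different distributions within it, and expression can drift, but the recheck after resting covers both. The hinge might affect antibody access somewhat, though with the same epitope placed beyond it in both versions, I have no particular reason to expect a large bias.

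Might the sorting itself stimulate the cells? Antibody bound to the tag could cluster receptors and trigger some signalling. However, both versions get the same handling and a rest, and lingering activation would appear as interferon-gamma in medium alone. Those wells would also reveal a hinge that drives cytokine release spontaneously.

What about killing that has nothing to do with the intended antigen? Donor T cells can react to an unrelated tumour line, and a peptide might bind something else on it. Mock-transduced cells measure the first effect and knockout targets the second. A difference confined to antigen-positive targets is hard to explain by either. Starting with equal numbers and stopping the next day also leaves little time for unequal expansion to create an advantage.

Then could a donor's quirks decide the result? Each donor supplies both versions, so overall differences in T cell vigour largely cancel within each pair. Three donors will not resolve a tiny advantage, but a clear one that repeats is reasonable evidence for choosing between two candidates. If it arises from the hinge's reach, flexibility or tendency to pair, that is part of how the receptor works and belongs in the comparison.

Yes, I am fairly confident that a consistent, antigen-specific difference would reflect how well these receptors function against the glioblastoma cells. Go ahead as planned and use it to pick one.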